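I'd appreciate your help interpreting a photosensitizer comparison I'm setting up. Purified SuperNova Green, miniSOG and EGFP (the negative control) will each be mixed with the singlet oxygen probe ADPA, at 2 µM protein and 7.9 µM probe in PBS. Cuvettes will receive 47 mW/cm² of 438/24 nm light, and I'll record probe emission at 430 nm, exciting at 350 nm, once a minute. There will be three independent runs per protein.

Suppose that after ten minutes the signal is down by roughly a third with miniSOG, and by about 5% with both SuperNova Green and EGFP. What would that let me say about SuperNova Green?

The first consideration is whether the lamp bleaches ADPA directly. The probe absorbs mainly below about 410 nm, so a 426 to 450 nm band excites it only weakly. More decisively, every cuvette receives the same light, and the EGFP result caps direct bleaching, including that from the measuring beam, at about 5%. It cannot explain the miniSOG loss.

The next is whether anything runs out or SuperNova Green absorbs too little. The lamp delivers roughly 10¹⁷ photons per square centimetre per second, exciting each protein several times a second, and both sensitizers absorb well in this band. MiniSOG consumes about 2.6 µM of probe, leaving two thirds, while dissolved oxygen starts near 250 µM. The assay is therefore not saturated. Treated as first-order decay, the losses correspond to about 0.040 per minute for miniSOG and 0.005 for the other two. A sensitizer with a fifth of miniSOG's net activity would give roughly 11% loss, about twice the background.

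Finally, ADPA is not perfectly specific, and miniSOG may oxidize some of it by electron transfer. That prevents converting the ratio into a quantum yield, but does not undermine the negative, because released singlet oxygen would still react with the probe.

The result would show that SuperNova Green releases no detectable singlet oxygen above EGFP under these conditions, and sensitizes ADPA loss far less than miniSOG does. It would not show that the protein is inactive as a photosensitizer, since superoxide production would go largely unreported and needs a separate probe.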